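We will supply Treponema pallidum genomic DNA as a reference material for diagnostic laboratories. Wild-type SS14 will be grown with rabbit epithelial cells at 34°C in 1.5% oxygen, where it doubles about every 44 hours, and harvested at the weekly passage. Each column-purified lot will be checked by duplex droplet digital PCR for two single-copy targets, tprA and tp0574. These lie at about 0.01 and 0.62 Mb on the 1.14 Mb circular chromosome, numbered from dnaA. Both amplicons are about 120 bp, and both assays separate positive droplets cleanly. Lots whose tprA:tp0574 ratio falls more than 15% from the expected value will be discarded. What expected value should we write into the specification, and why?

Each target occurs once on the chromosome map, which suggests a ratio of one. Droplet PCR, however, counts the copies physically present in the extract, including those on partly replicated chromosomes. Taking dnaA as the origin, tprA is copied almost immediately, while tp0574 lies close to the terminus and is copied nearly last. A chromosome caught between those events contributes two of the first and one of the second.

Other sources of imbalance look minor. Similar short amplicons should suffer about equally from shearing, and clean droplet separation makes modest efficiency differences unimportant. Rabbit DNA adds mass but should supply neither target if the primers are specific. Columns are unlikely to favour either locus strongly.

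The size of the replication effect depends on how much of the cycle is spent copying DNA. In steady growth, the ratio is roughly two raised to the power of replication time divided by doubling time. It is tempting to assume that a 44-hour doubling makes this negligible, and if replication took an hour, the ratio would indeed be only 1.02.

But doubling time does not tell you fork speed, and an organism this slow may also replicate slowly. Each fork travels about 570 kb. If that takes nine hours, the ratio already reaches 1.15, and if it takes most of the cycle, the ratio approaches two. Nor does weekly harvest guarantee finished chromosomes, since a week is under four doublings and the cells may still be growing. A specification of 1.00 could therefore make you discard perfectly good lots repeatedly.

I would leave the number open until you have measured about five independent lots harvested on your fixed schedule, then write in their mean and apply the 15% limit around it. As the one check, run a linearised construct carrying one copy of each amplicon alongside them. It should read 1.00, separating assay bias from a real excess of tprA. I expect your lots to read above one, possibly near two. I am unsure of the size, but confident that single-copy status alone cannot justify specifying one.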